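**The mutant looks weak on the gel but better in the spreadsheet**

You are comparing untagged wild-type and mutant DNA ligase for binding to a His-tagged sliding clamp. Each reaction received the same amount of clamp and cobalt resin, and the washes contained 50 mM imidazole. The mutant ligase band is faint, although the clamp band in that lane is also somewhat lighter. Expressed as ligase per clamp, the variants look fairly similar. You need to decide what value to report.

**Possible cause:** Bound ligase may keep the clamp from washing away. Treating the lighter clamp band as underloading would then inflate the mutant's score.

**Remedy:** For each ligase, subtract the amount recovered on clamp-free resin. Report net mutant divided by net wild type at equal ligase dose and clamp input, and present clamp recovery alongside.

**Check:** Repeat with a ligase-free clamp sample and several ligase doses. Use the clamp band to correct loading only if it stays at the ligase-free level, apart from random variation, with both variants.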